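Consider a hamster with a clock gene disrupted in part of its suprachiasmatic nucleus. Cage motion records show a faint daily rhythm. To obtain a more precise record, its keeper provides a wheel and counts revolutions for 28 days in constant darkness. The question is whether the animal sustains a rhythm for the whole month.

A chi-square periodogram folds counts into an average cycle. If amplitude A lasts for k of N cycles and then vanishes, the folded amplitude is roughly A × k/N, which can remain significant. Persistence therefore requires testing equal early and final windows separately, alongside controls.

Moreover, k can depend on the assay. Mice lacking Bmal1 in vasopressin neurons usually retain weak motion rhythms, whereas their wheel rhythms mostly end after 10–20 days. Wheels thus need not sharpen anything. Laboratories' findings conflict, and hamsters may differ, so check by scoring both readouts over identical windows.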